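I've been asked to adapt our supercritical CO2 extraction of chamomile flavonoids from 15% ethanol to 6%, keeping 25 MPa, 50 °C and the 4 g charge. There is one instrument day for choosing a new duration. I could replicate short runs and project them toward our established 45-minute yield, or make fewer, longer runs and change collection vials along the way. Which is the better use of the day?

Replication is tempting, but that projection supplies its own ending. If a supplied value is wrong, the fitted ones shift to hide it, however precise the data. I remember that fat NMR can report crystals that aren't there, probably because an inflexible description of the real crystals leaves signal for another term to claim.

My inflexible piece would be the final yield. Should 6% ethanol reach less of the flavonoid, I'd infer a sluggish rate and recommend extra hours that recover little.

I'll take the longer runs. Weaker fluids can plateau lower, or continue until they almost draw level. Labs report both, and I don't know which applies to our chamomile. I'll sample both conditions for at least 90 minutes, plot cumulative yield per gram against solvent per gram, and let each have its own plateau and rate. I'll recommend a longer extraction only if the late 6% fractions justify it.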